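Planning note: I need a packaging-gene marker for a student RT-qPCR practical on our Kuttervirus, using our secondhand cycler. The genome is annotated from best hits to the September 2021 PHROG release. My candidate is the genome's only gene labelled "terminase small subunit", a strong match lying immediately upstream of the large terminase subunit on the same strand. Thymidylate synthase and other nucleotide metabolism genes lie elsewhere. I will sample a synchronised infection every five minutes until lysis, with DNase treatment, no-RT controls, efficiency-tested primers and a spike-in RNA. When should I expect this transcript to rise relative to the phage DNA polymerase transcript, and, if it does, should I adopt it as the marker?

We first need to know whether the gene is what its label says, because a wrongly annotated early gene would amplify beautifully and teach the wrong lesson. Small terminase subunits are divergent, and a best hit to an old database release can inherit a mistaken name. Here, though, we have evidence independent of that name. The gene sits immediately upstream of the large subunit on the same strand, just where we expect the small subunit in phages with a T4-like morphogenesis module. The match is strong, there is no rival candidate, and the nucleotide metabolism genes lie elsewhere. Mislabelling is therefore a remote risk.

For timing, we follow the biology. DNA polymerase is needed to replicate the genome, so its transcript should appear in the early or middle period. Terminase acts on the resulting concatemers and is normally expressed with the late structural genes, whose transcription in T4-like systems is coupled to replication. We should therefore see polymerase rise first and terminase follow, probably by one to a few sampling intervals, although the exact lag is a guess that depends on host, medium and temperature. The curves may overlap, and a little early terminase signal from readthrough would not undermine a strong late rise.

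Could we get that pattern for the wrong reason? Replicating phage DNA would mimic late induction, but DNase treatment and no-RT controls cover that. Host reference transcripts can collapse during infection, but we are normalising to a spike-in. Five-minute sampling should resolve the order within a latent period of tens of minutes. Uneven performance of the secondhand cycler would probably show in the primer standard curves, and should be small beside an induction spanning several cycles.

We should expect the transcript to rise after DNA polymerase and remain high towards lysis. If it does, we can adopt it as the packaging-gene marker and run the practical as planned, with little risk of misleading the students.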